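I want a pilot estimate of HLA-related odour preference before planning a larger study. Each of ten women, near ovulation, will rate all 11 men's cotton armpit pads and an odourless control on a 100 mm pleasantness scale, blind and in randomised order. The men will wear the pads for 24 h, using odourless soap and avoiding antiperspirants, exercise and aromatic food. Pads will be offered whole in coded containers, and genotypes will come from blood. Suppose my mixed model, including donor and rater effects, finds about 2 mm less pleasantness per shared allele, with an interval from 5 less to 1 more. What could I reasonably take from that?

Odour strength deserves a look first, because a ripe pad could easily score 20 to 30 mm below a faint one, dwarfing 2 mm per allele. However, every woman rates every man, so your donor effect absorbs a man's general strength and unpleasantness. The HLA slope comes mainly from whether the same man is rated differently by women who share more or fewer alleles with him. Random donor effects can let a little confounding through if strong-smelling men happen to carry common alleles, which you can check by refitting with donor as a fixed effect. Beyond that, strength would have to track sharing within donors, and there is little reason to expect that as an artefact. Pads fading between raters should likewise add noise without much bias, since testing order is unrelated to genotype.

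The real limit is how much variation in sharing you have. Unrelated people will mostly share roughly zero to three alleles across the usual few loci, with a standard deviation near one. With 110 pairings and residual scatter of roughly 15 to 20 mm, I would expect a standard error of about 1.5 to 2 mm per allele, which fits your interval. Across three alleles, your estimate amounts to 6 mm less pleasantness, with anything from 15 less to 3 more remaining plausible.

You can reasonably take this as an imprecise estimate leaning towards a preference for HLA-dissimilar men. It is compatible with no effect or a moderate one, and argues against a very large one under these conditions. Use the variance components and the distribution of sharing to plan around the smallest effect you care about. Detecting 2 mm per allele with 80% power needs a standard error near 0.7, so roughly 500 pairings, such as 25 women and 20 men, and more if women differ in their slopes.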